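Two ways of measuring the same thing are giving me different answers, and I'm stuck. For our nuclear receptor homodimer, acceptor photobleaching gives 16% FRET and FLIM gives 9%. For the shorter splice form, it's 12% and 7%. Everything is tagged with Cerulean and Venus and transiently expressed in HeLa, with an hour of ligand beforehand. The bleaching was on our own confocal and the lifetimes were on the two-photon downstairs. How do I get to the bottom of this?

My best bet is that photobleaching reads high, because bleaching Venus can create a product that emits in the Cerulean channel. FLIM may also read low if you're using intensity-weighted lifetimes. Reassuringly, both methods put the short form at about three quarters of the long one.

I'd check in this order, starting with your existing data:

1. Recalculate FLIM efficiency using amplitude-weighted mean lifetimes for both sample and reference. Intensity weighting and single-exponential fits underrepresent quenched donors. Use each splice form's ligand-treated, donor-only fusion as its reference.
2. Bleach Venus-only cells with your usual settings. If cyan signal appears, scale it to the Venus lost and subtract it from your postbleach values.
3. Run the same protocol on Cerulean-only cells. Cerulean can brighten or bleach under illumination, so correct for any change and minimize imaging power.
4. Match the samples. Fixation and mounting alter fluorescent proteins, and homodimer FRET depends on the acceptor-to-donor ratio. In live cells, bleach the whole nucleus because receptors move quickly.

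If the gap survives, measure Cerulean-Venus standards such as C5V and C32V on both instruments to see which departs from published values. Downstairs, excite near 820 nm at low power, check that your filter excludes Venus, and confirm that lifetimes hold steady during acquisition.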